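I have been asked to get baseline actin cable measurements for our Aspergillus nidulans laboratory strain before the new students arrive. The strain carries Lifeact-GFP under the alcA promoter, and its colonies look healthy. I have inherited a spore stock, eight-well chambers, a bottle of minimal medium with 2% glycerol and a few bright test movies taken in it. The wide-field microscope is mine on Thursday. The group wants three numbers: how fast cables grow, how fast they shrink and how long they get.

The medium is my biggest decision. Glycerol only derepresses alcA, but that already makes enough Lifeact to stabilize actin. I would be measuring cables that elongate about six times too slowly and grow three times too long, and healthy colonies would give no warning. Inducer mixed with a trace of repressor gives lower expression than glycerol, so I will make a different bottle.

1. I will prepare minimal medium with 2% threonine and 0.01% glucose, pipetting the glucose from a stock. At 0.1% the signal nearly vanishes, while omitting it produces swollen tips and actin meshes.
2. I will grow hyphae overnight at 28°C in our chambers, including wells with slightly more and slightly less glucose. Inoculum, volume and growth time must stay fixed, since glucose consumption may shift expression.
3. I will image in the growth medium and choose the dimmest condition in which I can follow cables.
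4. I will take a frame every 100–200 ms for 30–60 s.
5. For cables that remain in focus, I will divide length change by elapsed time, separately for growth and shrinkage, and note the length just before disassembly.
6. I will look for normal tips, lengths of about 2–5 µm and rates of roughly 0.4–0.6 µm/s. Meshes or rates near 0.1 µm/s will mean I should add a little more glucose.

The evidence for this recipe is thin, and cables may remain somewhat long and slow, so I want GFP-tropomyosin as a check. It has to be in a separate strain, because two markers in one cell would agree on the same stabilized cables. That is where the old bottle comes in useful: alcA-driven tropomyosin reaches about native levels on 2% glycerol, and shows no clear cables in the mixture.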